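Light emission from stimulated blood is used to measure how strongly neutrophils respond. In horses, for unknown reasons, the peak comes so late that a recording timed for other mammals misses it, and a slow response passes for a feeble one.

Phage selection finds sugar-binding proteins by repeated capture and regrowth. Enrichment can be modest, possibly because the binders' phages grow slowly, so the standard few rounds leave rare ones unseen. In each assay, a borrowed stopping point hides real capacity.

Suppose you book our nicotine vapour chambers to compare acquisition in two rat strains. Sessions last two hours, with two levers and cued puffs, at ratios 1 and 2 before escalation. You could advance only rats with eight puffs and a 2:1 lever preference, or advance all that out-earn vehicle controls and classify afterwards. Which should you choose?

The first rule closes the books early, when stragglers still resemble failures. Lever preference is your late peak, and training sessions are your rounds. With intravenous nicotine, some high-intake rats discriminate only during escalation, probably because accuracy matters little before then. Vapour may do likewise, exaggerating the slower strain's deficit.

We recommend the second rule, and escalation in particular, since extra easy sessions aren't known to suffice. Run concurrent vehicle controls for each strain, and replace the eight puffs with the upper 95% confidence limit of their three-session mean. Advance rats above it, counting those that newly reach 2:1 as late acquirers. Report proportions before and after escalation to check whether the gap narrows.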